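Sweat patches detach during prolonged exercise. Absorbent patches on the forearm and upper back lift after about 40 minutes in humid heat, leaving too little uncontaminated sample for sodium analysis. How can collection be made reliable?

Sweat is probably getting under the adhesive, so improve the skin preparation and remove patches before they saturate.

1. Before warm-up, shave the site, clean with alcohol, rinse with deionised water and dry completely. Avoid sunscreen.
2. Cover the pad with a transparent film dressing, leaving a 2 to 3 cm border. Skin adhesive on that border alone helps.
3. Add tubular netting on the forearm and a snug vest over the back.
4. Remove after 20 to 30 minutes of sweating, using fresh patches on dried skin for later periods.
5. Transfer with clean forceps to a sealed tube, then centrifuge. Discard lifted patches and run a blank for background sodium.

If they still lift, use a strapped Macroduct collector on the forearm.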